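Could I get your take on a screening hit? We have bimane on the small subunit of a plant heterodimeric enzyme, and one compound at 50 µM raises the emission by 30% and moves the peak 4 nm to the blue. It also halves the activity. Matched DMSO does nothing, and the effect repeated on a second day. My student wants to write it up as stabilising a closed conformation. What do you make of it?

It's worth pursuing, but the closed conformation is premature. A brighter, bluer bimane suggests a changed environment, which could equally come from compound binding beside the probe, subunit separation or partial unfolding. At 50 µM, my first worry is colloidal aggregation, which can reproducibly cause both the inhibition and the spectral change.

I'd work through these in order.

1. Scan the compound alone, with unlabelled enzyme, and with bimane reacted with glutathione. A little blue fluorescence from the compound could explain both the rise and the shift. Check that it doesn't interfere with the activity readout or any coupling enzymes.
2. Repeat fluorescence and activity with 0.01% Triton X-100, and after spinning the diluted compound at about 20,000 g for 20 minutes. Loss of the effect points to aggregates, which light scattering can confirm.
3. Titrate fresh, purity-checked compound from about 0.5 to 200 µM, solubility permitting. Saturable curves with similar midpoints in both assays suggest one binding event, while very steep curves are suspicious. Confirm that unlabelled wild type is inhibited too.
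4. Vary the preincubation time, then dilute or desalt. Inhibition that grows or persists suggests covalent modification, which intact mass can check.
5. Run size exclusion with compound in the buffer to see whether the heterodimer stays together. If the labelled small subunit is soluble alone, scan it too, since a dye can be bluer on the free subunit than in the complex. A similarly brighter, bluer spectrum would make separation a serious candidate.

The first two take an afternoon and are the likeliest to change the story.

If it survives, test closure directly. See whether a substrate analogue or other ligand known to close the enzyme gives the same bimane change, and whether it alters the compound's potency. Then seek independent structural evidence, such as FRET across the cleft, or SAXS if the expected movement is large. Bimane is quenched by nearby tryptophan and tyrosine, so look at the structure too: brightening could mean that two regions have moved apart.

For now, your student can write that the compound reduces activity and alters the emission of the labelled enzyme, with closure as one hypothesis.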